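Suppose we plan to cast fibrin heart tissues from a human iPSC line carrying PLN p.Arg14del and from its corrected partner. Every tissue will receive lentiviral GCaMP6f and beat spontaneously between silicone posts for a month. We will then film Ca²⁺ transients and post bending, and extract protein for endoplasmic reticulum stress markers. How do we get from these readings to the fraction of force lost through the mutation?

Begin with what sets each reading. Force is post stiffness multiplied by deflection, and it reflects everything the tissue has experienced in culture.

Let C be mean force in untransduced controls, and let R be the fraction that mutants retain. Untransduced mutants then produce C × R, and the quantity we want is 1 − R.

Now let a month of carrying the sensor multiply control force by a and mutant force by b. The proposed experiment gives:

Observed ratio = (C × R × b) / (C × a) = R × b/a.

This step assumes that batch, age and recording conditions are matched, so that they contribute no further factor.

The observed ratio equals R only when b = a. In this model, however, sustained GCaMP6f expression strengthens mutants, probably by buffering Ca²⁺, while controls may weaken slightly. Thus b/a exceeds one and the calculated deficit is too small. Adding more transduced tissues cannot separate R from b/a. The extracts mislead in the same direction, since the sensor also lowers several mutant stress markers.

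Could we divide out a standard factor? Expect ratios near one-half without the sensor and four-fifths during imaging, but differences in setup, age and viral exposure could explain some of that gap. Those figures cannot supply a correction.

Instead, make a = b = 1 by leaving tissues untransduced:

1. Divide each line's differentiation into untransduced and sensor groups, starting with eight tissues per group, and repeat in independent batches.
2. Record deflection on one rig at equal age, pacing rate and external Ca²⁺.
3. From untransduced tissues, calculate R = mean mutant force / mean control force, and assay stress markers.
4. Image Ca²⁺ in the sensor groups of both genotypes, describing those results as conditional on sensor expression.

Report 1 − R from the untransduced tissues as the force lost through the mutation.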